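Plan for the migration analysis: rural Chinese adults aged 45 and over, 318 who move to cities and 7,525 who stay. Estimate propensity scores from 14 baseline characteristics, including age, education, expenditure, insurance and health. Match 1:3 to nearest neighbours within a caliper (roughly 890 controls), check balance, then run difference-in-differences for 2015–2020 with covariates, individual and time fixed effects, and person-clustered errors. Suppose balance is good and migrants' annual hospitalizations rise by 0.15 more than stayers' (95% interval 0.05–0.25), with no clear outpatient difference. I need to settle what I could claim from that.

My first thought is that matching leaves out almost nine in ten stayers, so could the result belong to this particular set of 890? The target is the effect among migrants, and dropping dissimilar stayers serves that purpose. Precision is limited mainly by the 318 migrants: with equal variances, unlimited controls would shrink the standard error by only about 14%. Another well-balanced match might shift the estimate by roughly 0.02–0.03, well short of the 0.15 needed to erase it. With about 2.8 controls per migrant, the caliper also seems to have excluded few migrants. I don't see this changing the answer.

Next I ask whether the groups would have followed parallel trends. Matching and fixed effects handle measured baseline differences and stable personal traits, but someone who falls ill after 2015 might move to be near children or hospitals. To explain everything, roughly an extra 15% of migrants would need an illness causing one additional admission a year, independently of moving. That is a substantial imbalance between groups starting in similar health, although a smaller contribution is plausible. Earlier waves, if available, and the timing of new diagnoses relative to moving would help size it.

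I also have to remember that admissions reflect both need and access. Reaching a hospital more easily could raise them without any decline in health, and an unclear outpatient result cannot separate those explanations.

I would claim that, among rural adults aged 45 and over resembling these migrants, moving to a city was associated with about 0.15 additional hospitalizations per person per year (95% interval 0.05–0.25) relative to comparable stayers. It is a reasonable estimate of migration's effect on inpatient use, assuming parallel trends, including no substantial illness-driven moving. I would report no clear outpatient change, without claiming that none occurred or that migration worsened health.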